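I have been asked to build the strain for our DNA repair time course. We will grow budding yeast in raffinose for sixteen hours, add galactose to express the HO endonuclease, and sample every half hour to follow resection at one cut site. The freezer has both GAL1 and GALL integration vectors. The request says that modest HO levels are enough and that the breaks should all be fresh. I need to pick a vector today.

My instinct is to grab GALL, but its roughly 50-fold lower induced output tells me nothing about those sixteen hours. In raffinose it actually leaks more than GAL1. Without glucose repression, I am relying on Gal80, which needs two adjacent Gal4 sites to work fully. The truncation breaks that pair, and this is the likely cause. Early cutting would mix old breaks with new ones, so I will begin with one copy of full-length GAL1.

To confirm the choice in our background, I will put each promoter ahead of a degron-free fluorescent protein, verify single integration and read steady-state cultures in raffinose as well as glucose. After subtracting reporter-free cells in each medium, I will divide by the similarly corrected signal from fully induced GAL1. A destabilized reporter is only for checking timing and uniformity.

Darkness cannot rule out occasional cuts. I will keep stocks on glucose and assay for cut or altered sites at time zero and in a final galactose-free sample. If there are too many, I will shorten the preculture.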